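An uptake assay is supposed to tell you how busily a transporter brings molecules into cells. With uridine, measured by mass spectrometry, there is a surprise. Shut the cell's other transporters more completely and the control reading can climb, possibly because uridine already inside can no longer get out.

Brain anatomists have a related puzzle. Sister astrocytes sitting side by side look freshly divided, yet such pairs remain plentiful in mouse cortex after division has all but stopped. Some probably just never move apart. In both fields, a crowded room may say as much about who is lingering as about who is coming in.

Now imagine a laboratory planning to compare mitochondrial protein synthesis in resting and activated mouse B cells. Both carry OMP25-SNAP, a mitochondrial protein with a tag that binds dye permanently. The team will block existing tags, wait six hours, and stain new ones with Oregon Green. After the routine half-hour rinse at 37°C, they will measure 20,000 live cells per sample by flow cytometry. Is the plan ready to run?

This, too, is a head count offered as an arrival rate. The stained protein is the crowd, and the exit is mitophagy, by which cells send mitochondria off for digestion. Whichever group holds on to its label longer will seem the better manufacturer, like the cortex with its lingering pairs.

In activated CD8+ T cells, the problem is established. Nearly all stain for new OMP25-SNAP, but autophagy strips the signal from a subset within about 30 minutes to two hours, so a warm rinse makes rapid turnover resemble sluggish synthesis. For B cells it is only a suspicion, and a pilot should come first.

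The team should wash both groups in cold buffer and read them immediately, subtracting the glow of cells without the tag. Other portions should return to 37°C for 30, 60 and 120 minutes, with or without 20 nM bafilomycin A, which hinders lysosomal digestion. If the signal holds steady, the routine rinse can stay. If it fades and the drug slows the fading, the rinse is measuring disposal, and synthesis should be estimated from the immediate reading.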